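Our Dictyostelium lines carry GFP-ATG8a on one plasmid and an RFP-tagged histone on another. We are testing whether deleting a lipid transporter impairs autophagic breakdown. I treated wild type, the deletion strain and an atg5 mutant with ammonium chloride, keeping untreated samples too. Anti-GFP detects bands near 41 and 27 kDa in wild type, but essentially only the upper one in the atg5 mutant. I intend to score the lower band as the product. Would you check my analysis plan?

Go ahead with the 27 kDa band. Red and green tags complicate this assay when they belong to one polypeptide: RFP-GFP-ATG8a can shed ATG8a and leave a two-fluorophore product near 54 kDa, with nothing detectable at the free GFP position. Your RFP is on a separate histone fusion. The autophagy reporter therefore has a single tag, and its expected product is ordinary free GFP. The atg5 lane indicates that its release requires autophagy.

Draw consistent boxes around both anti-GFP bands on an unsaturated image and subtract nearby background. Divide the 27 kDa intensity by the sum of the 27 and 41 kDa intensities. The histone signal has no place in this calculation.

Do this for several independently grown sets, keeping the ammonium chloride dose and timing the same for all strains. Use the untreated samples to see how much product the treatment preserves. If the transporter deletion repeatedly falls below wild type, toward the atg5 mutant, report reduced autophagic cleavage of the reporter. Present it as a relative difference, because one harvest does not measure degradation per hour.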